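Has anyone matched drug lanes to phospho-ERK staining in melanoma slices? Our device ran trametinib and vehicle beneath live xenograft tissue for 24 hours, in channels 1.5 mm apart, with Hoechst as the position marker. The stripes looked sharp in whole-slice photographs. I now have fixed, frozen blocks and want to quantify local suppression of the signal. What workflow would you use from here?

**Accepted answer:** Most people would put the sections in PBS, run the antibodies and image both colors together. Unfortunately, that first wash can let Hoechst spread to nuclei throughout the section, even in well-washed, fixed tissue. Your stripes may broaden or vanish, whether or not you use DAPI. The remedy is to photograph them before they ever get wet.

Cut a series of sections perpendicular to the stripes. When you take slides from the freezer, keep them enclosed with desiccant until warm, to avoid condensation, and finish air-drying in the dark.

Now image each entire section completely dry and uncovered, collecting Hoechst and a view of the tissue boundary. Inspect the files before going on. You should see distinct bands along the labeled channel-facing surface, 1.5 mm apart and consistent with your whole-slice photographs. These files are your delivery map. If somebody has already washed a slide, use the next dry section for its map.

Next, stain for phospho-ERK, preferably on the very sections you imaged. You can counterstain nuclei freely now. Register stained to dry using the outline and vessel openings. Never slide the images around until the pale phospho-ERK patches fit the lanes, because that manufactures the result.

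Carry the lane centers over from the map and draw strips of one width and depth, much wider than your registration error. Calculate phospho-ERK-positive area over tissue area for each, and compare trametinib with vehicle.

Drug may also reach the intervening tissue. To validate your spacing, deliver the top dose through a lone channel and measure how far suppression reaches. For penetration of the dye itself, use promptly frozen, unfixed tissue.

Support for the wetting effect is observational, with no established timescale or mechanism. Sacrifice one section to a before-and-after image to see it in your material.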